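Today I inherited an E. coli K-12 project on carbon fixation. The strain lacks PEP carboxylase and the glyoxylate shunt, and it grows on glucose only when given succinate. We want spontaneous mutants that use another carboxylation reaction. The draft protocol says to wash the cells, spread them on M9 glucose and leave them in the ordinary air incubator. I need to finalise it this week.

I will vary carbon dioxide in the very first run. A decarboxylating enzyme pushed backwards probably needs much more than air supplies, so the draft could miss perfectly accessible mutants.

I'll incubate equal inocula without succinate in air and at increasing CO₂ levels, up to what the wild type tolerates, buffering to keep pH constant. Every set gets at least eight days. I can't assume that enrichment helps this reaction, but the series will tell me. Bare plates will send me to check the concentration range before I blame rare mutations.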